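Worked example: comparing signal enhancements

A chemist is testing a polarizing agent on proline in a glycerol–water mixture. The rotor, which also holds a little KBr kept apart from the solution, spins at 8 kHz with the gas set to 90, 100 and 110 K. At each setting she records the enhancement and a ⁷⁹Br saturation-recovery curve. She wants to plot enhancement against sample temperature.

Near room temperature, bromine T1 varies so weakly that it can misread both temperatures and spans. Labs' experience there is mixed, so one checks it against the bromine shift and methanol. This rotor, however, is near 100 K, well inside the calibrated range, where T1 changes by over 2% per kelvin and a 2% error costs under 1 K. The chemist should use T1 as usual. She fits each recovery, checks the residuals, solves T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ in seconds and kelvin, and plots her enhancements against the results.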